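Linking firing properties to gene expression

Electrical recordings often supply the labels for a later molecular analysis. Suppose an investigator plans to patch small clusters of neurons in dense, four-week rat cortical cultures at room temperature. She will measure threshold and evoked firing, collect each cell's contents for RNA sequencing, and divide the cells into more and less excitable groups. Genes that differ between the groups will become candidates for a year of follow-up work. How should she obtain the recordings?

The gene list depends on each label reflecting the cell's usual excitability. Recording as soon as the last pipette is in place undermines this, because placing a pipette changes the cells around it.

In such cultures, the outflow and indentation of a pressurized approach open mechanosensitive channels. The resulting calcium plateau spreads for hundreds of micrometers, mainly through gap junctions, and reaches about a third of neighbors, although the share varies widely. Within a minute or two, these neurons have thresholds about 2 mV lower, and those capable of repetitive spiking fire faster when driven. Neighbors without a plateau show no detectable change.

This unevenness matters for classification. A responding cell near the boundary can enter the more excitable group simply because its neighbor was just patched, blurring real differences in expression. Adding a fixed correction to every threshold leaves the ranking just as wrong. Nor does the customary check of input resistance help, since that quantity shows no clear change in responders.

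The disturbance is brief, and the procedure therefore depends chiefly on timing:

1. Approach each neuron, indent it, release pressure and form the seal with weak suction.
2. Log the seal time, and restart a timer whenever another cell in the cluster is sealed.
3. Reject cells with injured membranes or premature break-in.
4. Allow 10 minutes after the latest seal, by which time the neighbors' threshold and evoked firing are back to about baseline.
5. Measure every cell in the cluster before collecting any contents.

Changing the pipette solution is no substitute, because even bath solution delivers the mechanical stimulus.

The investigator should thus seal the entire cluster first, record 10 minutes after the last seal, and assign the sequencing groups from those recordings alone.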